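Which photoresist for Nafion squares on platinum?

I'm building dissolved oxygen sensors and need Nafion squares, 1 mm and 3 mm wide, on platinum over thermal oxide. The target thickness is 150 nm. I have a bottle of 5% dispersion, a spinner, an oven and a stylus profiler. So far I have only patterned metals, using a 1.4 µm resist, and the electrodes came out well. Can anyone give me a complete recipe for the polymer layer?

Use 15–20 µm of a resist such as AZ 4620 for your first attempt. That sounds excessive beside a 150 nm film, but your metal arrived without solvent, and this coating is nearly all solvent.

You can estimate the liquid layer by dividing the final thickness by the volume fraction of solids. The mixture below is around 0.3% by volume, so your target corresponds to some 50 µm. The likely picture is that 1.4 µm resist stays drowned for almost the whole drying period, leaving the squares attached to the film above the resist. Stripping can then rip them. High walls break the surface early enough for the dispersion to separate into pools.

1. Expose and develop the thick resist on a test piece, making sure to include the 1 mm squares.
2. Combine one part of your dispersion with five parts isopropanol, for about 0.83%. This has worked on thick resist despite the alcohol.
3. Run the spinner at 750–1000 rpm for just 3–10 seconds.
4. Cure at 120 °C for 20 minutes in a convection oven to help adhesion. Expect somewhere around 60–420 nm.
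5. Try your resist remover on the piece. Confirm that the baked resist comes away, and settle the soak time and agitation.
6. Run the stylus across the squares to check height and raised edges. Wells can keep more liquid than a blank wafer, so tune dilution or speed from these readings.
7. Tally missing and connected squares. If polymer crosses the walls, cut the amount deposited before you consider lowering them.

Be aware that the basis is one lab's working devices, at millimetre sizes and up. There was no published comparison of resist thicknesses, so something thinner might also work. If you later shrink the squares, test again, particularly as their width nears the resist height.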